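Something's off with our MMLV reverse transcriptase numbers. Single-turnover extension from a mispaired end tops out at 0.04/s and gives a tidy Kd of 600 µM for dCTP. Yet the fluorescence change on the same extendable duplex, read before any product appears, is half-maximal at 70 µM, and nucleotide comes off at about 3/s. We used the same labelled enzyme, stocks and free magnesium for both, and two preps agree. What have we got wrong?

Possibly only calling 600 µM a Kd. Nucleotide leaves 75 times faster than it is incorporated, so with a single binding event both curves should share a midpoint. Adding fingers closing or a rapidly reversible nonproductive complex won't rescue this, because either shifts both midpoints together. But a tidy hyperbola can hide a further concentration-dependent step, so 70 µM is probably nearer the net Kd.

My leading suspect is a second, weakly bound dCTP that accelerates extension, so the rate keeps rising after the active site fills. That is unproven for MMLV RT, so exclude two alternatives.

I'd first check DNA occupancy, if enzyme and duplex concentrations differed between assays. RT can bind mispaired ends poorly, and dCTP then has to pull the complex together, raising its apparent Kd. Repeat extension at 70 µM dCTP with your usual enzyme concentration and fourfold more. Your current fit predicts about 0.004/s, whereas a simple 70 µM Kd predicts 0.02/s. If the rate rises, redo the titration with saturating enzyme.

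If occupancy is fine, consider two slowly exchanging populations. One binds tightly and dominates the fluorescence, while another binds weakly and makes most of the product. They could be different alignments of the mispaired end, or labelled and residual unlabelled enzyme. Check labelling stoichiometry, compare unlabelled RT, and inspect extension for a second phase or changing amplitude. If a nearby template G could pair with dCTP through slippage, replace it and see whether the tight signal disappears.

The most direct comparison is to record fluorescence and quench samples from the same mixture, which is easy at these rates. Add points from 10 to 200 µM, continue to several millimolar, and hold ionic strength constant at the top end, since matching free magnesium does not do that. Include a matched duplex as a control.

If the gap survives, fit the raw data globally to the competing models, including a dCTP-activated branch, and check confidence contours. If that branch is needed, calculate how much product it carries, since it may matter only above physiological dCTP. Report 70 µM as the fluorescence midpoint and 600 µM as the half-saturation constant for extension.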